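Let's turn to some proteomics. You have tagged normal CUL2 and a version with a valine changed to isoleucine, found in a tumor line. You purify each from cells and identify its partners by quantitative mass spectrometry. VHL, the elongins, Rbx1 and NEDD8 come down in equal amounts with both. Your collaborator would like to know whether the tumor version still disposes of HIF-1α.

Recovering a ligase's subunits tells you that it assembles, and leaves open whether it catches substrate. The scaffold can influence that catch, so even a gentle change far from known contacts could give you this same partner list with little or no degradation.

So change your bait. In oxygenated cells expressing empty vector, normal CUL2 or the variant at matched levels, briefly block the proteasome to even out HIF-1α. Otherwise, surplus substrate can hide weak binding. Purify VHL, and divide the HIF-1α signal by the VHL signal. A lower ratio with the variant points to poor recruitment. In dishes without inhibitor, see whether the variant lowers HIF-1α at a dose where normal CUL2 clearly does.

Then deplete CUL2 and VHL separately in the tumor line and several wild-type lines. If HIF-1α rises only in the controls, despite good depletion everywhere, the tumor's pathway is probably already off.

The evidence for such defects is narrow and comes from CUL3. Your variant may be fine, and these measurements are how you find out.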